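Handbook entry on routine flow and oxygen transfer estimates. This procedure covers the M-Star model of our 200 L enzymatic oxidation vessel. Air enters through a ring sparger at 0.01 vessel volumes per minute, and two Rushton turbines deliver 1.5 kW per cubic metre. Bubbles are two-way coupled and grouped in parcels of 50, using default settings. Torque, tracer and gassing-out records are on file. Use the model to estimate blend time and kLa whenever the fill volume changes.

1. Identify what moves the liquid. Where bubbles do, default square-root scaling of parcel force can halve circulation while barely affecting kLa, which calls for a coupling exponent of 1. Here the turbines supply nearly all the power, so that concern does not apply.

2. Keep the existing parcels and settings, because they save time with little effect on this flow.

3. Let the flow settle before adding tracer or averaging kLa, since startup is unrepresentative.

4. Check torque, blend time and kLa against the records to catch ordinary setup errors, then run the new volume.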